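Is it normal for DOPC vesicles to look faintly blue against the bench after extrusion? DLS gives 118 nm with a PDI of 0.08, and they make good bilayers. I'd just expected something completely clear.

Yes, that's completely normal. Vesicles of this size scatter blue light more strongly than red, so they look faintly opalescent, especially when concentrated. A diameter of 118 nm with a PDI of 0.08 is a good result for extrusion through 100 nm pores, so carry on using them. Keep them at 4°C, and make a fresh batch if they turn milky or stop forming good bilayers.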